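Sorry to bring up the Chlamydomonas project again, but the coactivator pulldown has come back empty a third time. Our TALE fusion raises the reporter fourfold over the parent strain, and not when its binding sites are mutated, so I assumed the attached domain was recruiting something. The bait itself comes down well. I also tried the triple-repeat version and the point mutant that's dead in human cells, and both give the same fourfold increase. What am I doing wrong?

Your pulldown may be fine, because there is probably no coactivator to find. If tripling the domain adds nothing and the dead mutant loses nothing, the domain is unlikely to be causing the increase. Mutating the sites shows that binding matters, but the TALE alone could give fourfold by displacing a nucleosome or repressor. Check also whether your scaffold retains the native C-terminal activation domain.

I'd pause the pulldowns and compare the fusion with TALE alone and TALE fused to a similarly sized inert protein. Transform all three into the same reporter parent and assay a dozen or more expressing transformants each, since expression varies widely between Chlamydomonas clones. Confirm comparable protein levels by western blot.

If all give fourfold, the effect belongs to the TALE. Remove any remaining native activation domain, then screen other candidates, such as VP16 or domains from algal transcription factors, using TALE alone as your baseline.

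If only the fusion activates, the domain may use different residues in algae, with the reporter already at its ceiling. Try fewer binding sites or weaker expressers, then truncations to find a truly inactive control. Only then would I return to finding partners, using crosslinking or proximity labelling, since activator contacts often fail to survive washing.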